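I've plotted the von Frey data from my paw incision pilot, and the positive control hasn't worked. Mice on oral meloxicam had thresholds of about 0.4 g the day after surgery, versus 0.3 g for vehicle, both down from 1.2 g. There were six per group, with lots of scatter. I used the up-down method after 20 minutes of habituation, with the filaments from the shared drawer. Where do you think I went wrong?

My best bet is your choice of positive control. Meloxicam at usual doses often does little for von Frey thresholds after incision, and its half-life in mice is only about two hours, so a dose from the previous day would be largely gone. If it was in the water, levels may have been low by testing even with normal intake, since mice drink mostly at night. The fall from 1.2 to 0.3 g suggests your model worked.

Next time, use buprenorphine at 0.1 mg/kg or morphine at 3 to 5 mg/kg subcutaneously, testing at about 60 or 30 minutes respectively. Higher doses can make mice too restless to test. If you need an NSAID comparator, try a single 10 mg/kg meloxicam dose one to two hours before testing.

Noise is the other likely problem, as six per group will only reveal a large effect. Habituate for an hour on two preceding days and again on test day. Have one blinded tester probe the same spot beside the incision while the mouse is still but awake. Check those shared filaments on a balance too, replace any kinked ones, and include fine ones down to 0.02 g.

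The quickest check is to test a few incised mice before and after the opioid. Clear reversal implicates the meloxicam, while none sends you back to filaments and technique. Then size the study from your log-transformed thresholds, expecting around 10 to 12 per group, and add guarding scores as a backup readout.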